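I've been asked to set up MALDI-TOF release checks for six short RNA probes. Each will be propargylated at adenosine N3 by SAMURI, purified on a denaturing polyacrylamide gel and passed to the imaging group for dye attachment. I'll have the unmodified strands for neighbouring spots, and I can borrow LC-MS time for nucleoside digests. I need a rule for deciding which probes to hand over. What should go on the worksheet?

Most people would add 38 Da to each parent mass and pass whatever matches. That could have me rejecting good probes. In short SAMURI products, this adduct reads +38 Da when fresh but +28 Da after gel purification, and it still clicks. The RNA itself changes, so MALDI won't spare me. Water probably opens the alkylated ring, giving +56 Da, before a formyl group is lost, though that is inferred from masses and reactivity.

First, I'll spot a crude aliquot directly after the one-hour reaction, beside its unmodified strand, expecting +38 Da. My calibration must comfortably distinguish masses 10 Da apart.

Second, I'll measure each purified probe, expecting +28 Da. The paired spectra will show whether our sequences convert too.

Third, and most important for release, I'll test the alkyne. I'll combine 10 μM RNA, 500 μM CuBr, 1 mM TBTA and 1 mM biotin azide in water/DMSO/tert-butanol (5:3:1) for 1 hour at 37 °C. The comparison lane on the gel must hold unclicked product, since the modification alone moves the band.

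Fourth, if I digest anything purified, I'll extract m/z 296.13. A search at 306.12 would miss the product. So would watching for a new peak at 260 nm, as it elutes with guanosine and probably absorbs weakly.

What if someone wants the intact adduct? It's unsettled whether the workup promotes conversion or only supplies time. I'd split fresh material, gel-purify half and hold half in pH 7.5 buffer at the elution temperature for the same period, then measure both. Much more conversion after purification would send me to try gel-free cleanup and remeasure. Similar conversion would mean using fresh material, and none would mean still expecting +38 Da. None of this would prove a structure.

For stored probes, the worksheet will list +38, +28 and possibly +56 Da. I'll release every +28 Da probe that clicks.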